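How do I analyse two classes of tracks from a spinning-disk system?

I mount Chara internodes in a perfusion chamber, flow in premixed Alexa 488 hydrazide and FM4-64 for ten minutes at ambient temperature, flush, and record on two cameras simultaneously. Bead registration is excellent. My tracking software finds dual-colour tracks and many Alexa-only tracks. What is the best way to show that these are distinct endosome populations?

Test the loading first. Simultaneous cameras cannot ensure simultaneous dye arrival, and the wall may slow one tracer enough to leave early vesicles single-coloured. Prechill the chamber and hold it on ice with both dyes for 45 minutes, letting them penetrate while endocytosis is suspended. Flush cold, warm for about 40 minutes, and calculate dual-colour tracks over all Alexa tracks. Run your present protocol with a matching chase. If the Alexa-only class mostly disappears, suspect staining or detection, although the wall mechanism is unconfirmed. If it survives, try longer loading and check sensitivity.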